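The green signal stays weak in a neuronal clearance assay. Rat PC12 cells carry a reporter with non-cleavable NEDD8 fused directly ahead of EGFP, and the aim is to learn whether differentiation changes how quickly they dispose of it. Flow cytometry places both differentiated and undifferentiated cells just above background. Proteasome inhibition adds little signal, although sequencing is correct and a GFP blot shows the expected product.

The likely cause is the missing linker. In mammalian cells, GFP gives only a small fraction of its normal fluorescence when NEDD8 directly precedes it. Raising the detector gain will not solve this, because the residual light may come mainly from a little cleaved GFP.

To correct it, separate the domains with an eight-residue spacer, retaining alanines in place of glycines 76 through 78. This remedy comes from a single spacer in mouse cells, so compare two designs in PC12 cells if you can.

To verify the repair, treat cells in both states with MLN7243 at 10 µM for two to three hours. Collect matched flow and linear-range blot measurements, subtract the untreated values from each, and divide the fluorescence difference by the band difference. Run a destabilized GFP of known good fluorescence on that blot as the benchmark. Also confirm fast degradation by cycloheximide chase, and blot whenever flow shows no drug effect.

If the reporter remains severalfold dimmer than the benchmark, replace the spacer or switch to blots, which also work for the original construct.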